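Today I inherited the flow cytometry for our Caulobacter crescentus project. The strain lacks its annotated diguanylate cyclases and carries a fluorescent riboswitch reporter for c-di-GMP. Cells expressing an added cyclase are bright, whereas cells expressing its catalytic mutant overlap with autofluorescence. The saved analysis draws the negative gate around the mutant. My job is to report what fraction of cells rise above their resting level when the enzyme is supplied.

I need to draw that gate on the deletion strain carrying reporter and empty vector. Dead cyclase can drive a near-wild-type pool below detection, and a reporter would register that loss just as a mass spectrometer would. The saved gate could therefore count resting cells as responders.

I will run empty vector, active enzyme and mutant alongside empty-vector wild type, with identical inducer, antibiotics, growth phase and instrument settings. The net gain is the active sample's percentage above the new gate minus the empty vector's. Comparing mutant and empty-vector distributions shows the dead protein's own effect. Overlap with autofluorescence gives only an upper bound.

If empty-vector cells glow, I will confirm the pool by LC-MS/MS and look for cyclase pseudogenes retaining a catalytic domain after a premature stop. These can still work, so candidates get tested by expression and then deletion.

Such behavior has thin support and varies between labs. My own controls, sampled at several times, will show whether the old gate was acceptable.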